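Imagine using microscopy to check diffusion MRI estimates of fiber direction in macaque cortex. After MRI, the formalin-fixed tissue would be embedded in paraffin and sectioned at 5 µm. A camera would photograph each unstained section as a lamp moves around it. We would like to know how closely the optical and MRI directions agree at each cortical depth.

Fibers scatter light mainly at right angles to their length. As the lamp circles, a pixel containing aligned, in-plane fibers therefore shows two opposite brightness peaks, whose positions give the direction. The calculation only works if those peaks rise above noise.

Whether they do can depend on preparation. For some human brain sections of this thickness at any rate, gray and white matter both give directions in paraffin, but xylene dewaxing leaves only white matter readable. Staining with H&E or Luxol fast blue then returns some gray matter directions, without any guarantee of full recovery.

If macaque tissue shares this behavior, routine dewaxing would create cortical disagreement that we might wrongly attribute to MRI. Scanning a spare on either side of the xylene step will show whether it does.

The order of work follows: scan in wax, with the exposure shortened to keep the brighter image from saturating, then dewax, stain and rescan if desired. Gray matter directions in wax still await independent validation themselves. We will therefore use the paraffin scans and report the result as agreement between two methods.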